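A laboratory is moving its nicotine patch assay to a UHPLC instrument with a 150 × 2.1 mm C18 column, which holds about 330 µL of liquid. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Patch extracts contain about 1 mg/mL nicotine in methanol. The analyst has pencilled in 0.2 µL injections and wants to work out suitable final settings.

Protonated nicotine owes its retention to hexafluorophosphate, approximately following k = a + b ln C, where k is the retention factor and C the salt concentration. Hence dk/dC = b/C, so local disturbances matter most at low salt. A salt-free methanol plug may therefore distort peaks unpredictably even at 0.06% of the void volume, although this mechanism is unproven.

Accordingly, use 20 mM salt and prepare extracts in eluent. Otherwise, scale down the 0.5 µL appropriate to a 4.6 mm bore: 0.5 × (2.1/4.6)² ≈ 0.1 µL. Verify that estimate by superimposing six injections and comparing their shapes.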